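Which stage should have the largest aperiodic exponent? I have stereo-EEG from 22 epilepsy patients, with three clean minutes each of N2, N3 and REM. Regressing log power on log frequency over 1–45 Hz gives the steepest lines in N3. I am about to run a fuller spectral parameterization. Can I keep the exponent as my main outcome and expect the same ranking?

Reporting a larger exponent in N3 would probably mistake a moving bend for a steeper decay. Intracranial spectra turn downward at a lower frequency in N3, which tilts your regression line.

Fit log10 P = b − log10(k + f^χ) with peaks, and make the knee frequency, k^(1/χ), your main outcome. Expect it to drop markedly in N3 while χ barely separates your three stages, matching neither your ranking nor the REM-first ranking common at 30–45 Hz. That similarity is provisional, so check it against preset equivalence bounds.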